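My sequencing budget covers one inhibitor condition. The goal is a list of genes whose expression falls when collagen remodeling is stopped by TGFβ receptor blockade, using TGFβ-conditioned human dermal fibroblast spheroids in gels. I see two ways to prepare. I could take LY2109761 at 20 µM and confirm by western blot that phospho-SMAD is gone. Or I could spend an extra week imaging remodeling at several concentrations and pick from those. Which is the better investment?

The extra week wins, because my gene list only means something if the sequenced spheroids have actually reduced their remodeling. A blot can't establish that. SMAD is silent at both 2 and 20 µM, and the cells survive both, yet the lower dose suppresses remodeling while the higher one switches it on through MEK–ERK, even in the absence of added TGFβ. At 20 µM I would be paying to sequence drug-stimulated cultures under the label "blocked."

For the pilot, I need four concentrations: 20, 6.7, 2.2 and 0.74 µM. Half the gels at each will get TGFβ after a 90-minute head start for the inhibitor, and half will get none. Both halves need vehicle controls, with one DMSO level throughout, capped at 0.2%.

At 72 hours I'll look at each concentration separately. Suppression that vanishes higher up is a rebound, and drug-only gels exceeding vehicle show stimulation. I'll book the microscope first and reserve the sequencing for the suppressive dose, about 2 µM.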